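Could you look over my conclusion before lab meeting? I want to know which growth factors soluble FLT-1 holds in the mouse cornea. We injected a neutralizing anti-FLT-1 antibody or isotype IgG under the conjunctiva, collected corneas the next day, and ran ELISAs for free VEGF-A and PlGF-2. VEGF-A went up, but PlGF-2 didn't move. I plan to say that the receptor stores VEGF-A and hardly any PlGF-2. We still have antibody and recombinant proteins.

Each rise, ignoring turnover, is roughly the bound pool multiplied by the fraction your antibody displaces. That fraction can differ between ligands even when their sites overlap, so plenty of PlGF-2 could still be bound. Test each ligand before concluding.

1. Coat wells with FLT-1, block, and preload ligand at 2 ng/ml for two hours at room temperature. Adding antibody first would test only prevention of binding.
2. Keeping ligand constant, incubate for six hours with no antibody, isotype IgG, or anti-FLT-1 titrated around the expected corneal exposure.
3. Wash and detect with biotinylated anti-ligand antibody and streptavidin-HRP, confirming a clear, unsaturated signal.
4. Subtract background and calculate displacement as 1 − (antibody signal / isotype signal).

Also confirm that the antibody leaves each ELISA's standard curve unchanged and that excess receptor suppresses the signal.

If PlGF-2 comes off, its flat level suggests a small pool or rapid clearance. If it stays on, call the result inconclusive and measure the complexes directly. Confirmed VEGF-A displacement would support sequestration without establishing how much was stored.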